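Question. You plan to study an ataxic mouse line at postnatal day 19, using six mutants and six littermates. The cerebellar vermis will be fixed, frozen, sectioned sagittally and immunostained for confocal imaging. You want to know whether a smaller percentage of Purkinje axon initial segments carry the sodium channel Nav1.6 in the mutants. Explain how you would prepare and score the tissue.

Model answer. The count treats failure to bind a probe as absence of the target. Yet a probe finds only exposed sites, and crosslinks or neighbouring molecules can cover them. The complement protein C1r, for example, is plentiful in serum but almost invisible to certain small antibodies, probably because its partners conceal it.

Here the channel sits in a dense scaffold, which fixation will crosslink. Paraformaldehyde or a weak antibody can make channel-bearing segments look empty, probably through masking and low signal. If mutants suffer more, we would report a loss that does not exist.

Such a deficit can vanish with glyoxal fixation and a better antibody, so any paraformaldehyde result needs restaining before even reduced levels are claimed. I would perfuse with PBS, then 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and postfix overnight. I would choose an antibody and dilution that label nearly all control segments. Because ankyrin-G crowds the granule layer, I would locate segments by the pinceau, the Kv1.2-positive basket cell terminals around them. After confirming pinceaux in both genotypes, I would calculate each animal's Nav1.6-positive percentage.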